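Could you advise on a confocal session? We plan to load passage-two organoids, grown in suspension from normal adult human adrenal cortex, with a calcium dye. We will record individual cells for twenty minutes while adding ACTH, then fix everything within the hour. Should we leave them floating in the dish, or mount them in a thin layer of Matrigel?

Putting cells that organise by aggregation into a gel does give me pause. Gel probably stops such cells from assembling, and dissociated adult adrenocortical cells cultured in Matrigel grow adherently and are largely lost at passaging. That is why they are expanded afloat.

For this to hurt you, though, there would have to be some assembly or passaging still ahead. Your organoids will already be built, and will be fixed within the hour. Floating ones, meanwhile, would drift out of focus as you added the hormone.

Mount them in the usual way. Use a thin layer of Matrigel on the glass, let it set at 37°C, cover with warm medium and record.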